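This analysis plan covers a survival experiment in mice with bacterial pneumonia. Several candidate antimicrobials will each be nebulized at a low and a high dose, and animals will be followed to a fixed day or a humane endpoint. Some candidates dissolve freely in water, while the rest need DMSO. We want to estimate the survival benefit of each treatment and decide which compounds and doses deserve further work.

Water-soluble candidates will be tested primarily in water. Putting everything in 10% DMSO would cancel the solvent's effect only if that effect were equal in all arms. However, DMSO appears to interact with dose. With soluble silver compounds, it can remove most or all of the high-dose benefit and reverse the dose response. A sham contains no drug and cannot reveal this.

1. We will prepare every dose of each soluble candidate in sterile water alone.
2. We will dissolve the remaining candidates in DMSO and dilute with water to the lowest shared percentage that keeps their top doses dissolved.
3. Each vehicle will have its own concurrent infected sham. Drug-free vehicles will receive about 1 mM phosphate buffer if they need ions to nebulize.
4. Each soluble candidate will also be given in the DMSO vehicle at both doses, solely as bridging arms. If animals are scarce, we will keep the high-dose bridges, because low doses can miss the problem.
5. Benefit will be treated survival minus matching sham survival. At each dose, the interaction will be benefit in DMSO minus benefit in water, reported with a confidence interval.
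6. We will compare the shams and then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant test in small groups will count as excluding an interaction.
7. If benefit differs by vehicle, we will rank compounds only within a vehicle and report other contrasts as comparisons of formulations.
8. If survival falls with dose in DMSO, we will check airway cell cytotoxicity and consider a DMSO-free formulation before dropping the candidate.

The evidence for this interaction is narrow and its mechanism is unproven, so we will rely on our own bridges and apply no correction factor. Later experiments may share one vehicle if our intervals exclude a meaningful interaction.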